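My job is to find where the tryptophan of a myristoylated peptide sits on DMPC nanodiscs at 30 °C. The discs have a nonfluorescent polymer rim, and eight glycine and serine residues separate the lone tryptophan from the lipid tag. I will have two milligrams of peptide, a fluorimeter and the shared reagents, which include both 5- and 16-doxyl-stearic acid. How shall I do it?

The doxyl pair is tempting, but I would be measuring with a ruler that folds. If its deep mark can reach the top, shallow things will read as deep.

On POPC vesicles, an anchored peptide's exposed tryptophan can be quenched by 16-doxyl alone, probably through that label looping up to the headgroups. I can only suspect the same in discs, but I could end up drawing a surface residue among the tails.

I won't turn that pattern into a depth, then. I'll titrate acrylamide with and without discs, exciting at 290 nm, and repeat with untagged peptide. I'll compare emission spectra as well. Since loose peptide looks exposed too, I'll check separately that it coelutes with the discs on gel filtration. Strong protection plus a blue shift will mean burial. Binding with continued accessibility and emission near 350 nm will mean the surface.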